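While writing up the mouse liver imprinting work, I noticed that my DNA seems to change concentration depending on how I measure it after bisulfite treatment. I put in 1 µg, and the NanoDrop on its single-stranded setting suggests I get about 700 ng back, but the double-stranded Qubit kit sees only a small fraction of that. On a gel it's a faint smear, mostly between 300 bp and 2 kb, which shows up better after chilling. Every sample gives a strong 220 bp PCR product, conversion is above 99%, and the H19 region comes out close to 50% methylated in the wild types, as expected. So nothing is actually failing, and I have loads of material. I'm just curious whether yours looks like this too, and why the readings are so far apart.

Yes, that is just how bisulfite-converted DNA normally looks, and nothing is wrong. Conversion turns unmethylated cytosines into uracils, so the two strands are no longer complementary and stay mostly single-stranded. The Qubit dye is selective for double-stranded DNA and therefore sees very little of it. The NanoDrop measures absorbance by the bases whether they are paired or not, so it is much closer to the truth, and about 70% recovery is perfectly respectable.

The gel follows the same logic. Bisulfite treatment fragments DNA, giving the smear, and intercalating stains work poorly on single strands. Chilling encourages short stretches to pair up, so more stain binds.

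For the write-up, report the 1 µg input and describe recovery as an absorbance estimate, stating the setting used. The single-stranded setting assumes 33 ng/µL per absorbance unit, while some kit manuals recommend the RNA setting of 40, so published yields can differ for that reason alone. If you ever want a fluorescence reading, use the Qubit ssDNA kit, although neither method tells you how much is amplifiable.

With strong products, conversion above 99% and H19 near 50%, you have the checks that matter. Freeze the spare material in aliquots, ideally at minus 80 °C, since converted DNA is less stable than genomic DNA, and carry on writing.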